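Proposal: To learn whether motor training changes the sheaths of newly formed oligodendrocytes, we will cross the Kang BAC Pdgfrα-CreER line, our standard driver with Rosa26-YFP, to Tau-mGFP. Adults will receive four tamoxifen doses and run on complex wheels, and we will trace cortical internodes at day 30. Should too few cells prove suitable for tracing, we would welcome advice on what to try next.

Review: The driver's credentials were earned with a different reporter. Reporters differ in how readily they recombine and in which cells can express them, so a new one may reveal activity that the old one never showed.

Here that changes what a shortage of traceable cells would mean. The Kang line is specific for oligodendrocyte progenitors (OPCs) with Rosa26-YFP, but with Tau-mGFP it can fill the CNS with GFP and bury individual cells. The evidence is limited, and recombination in tau-rich neurons is only a possible explanation. You could lose months adjusting the schedule, since the problem appears at both 7 and 30 days, and even after one dose.

The thing to try, preferably from the outset, is the less efficient Rivers Pdgfrα-CreERT2 driver. Pilot that cross at days 7 and 30 with vehicle-treated and Cre-negative controls, stain for GFP and PDGFRα, and require separable cells before breeding cohorts. It labels a subset of OPCs as well as their progeny, so measure sheaths on PDGFRα-negative cells with internodes. Confirm any effect of training on cell production in Kang mice without Tau-mGFP, giving 0.2 mg/mL EdU in drinking water from day 7 for about 24 days and counting EdU-positive, CC1-positive cells.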